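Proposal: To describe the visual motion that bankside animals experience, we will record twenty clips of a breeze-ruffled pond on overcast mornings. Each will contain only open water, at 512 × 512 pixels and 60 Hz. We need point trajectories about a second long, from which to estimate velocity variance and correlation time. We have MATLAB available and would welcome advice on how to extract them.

Review: The choice of method should turn on the absence of distinct objects. Point trackers find a patch again by its appearance. If that appearance is both fleeting and repeated across the scene, they probably settle at times on an impostor, and a wider search offers more impostors.

On the pond, one wavelet could be taken for another some distance away. The resulting leap would enter your data as a real velocity, pushing the variance up and the correlation time down. You would describe the animals' surroundings as more erratic than they are.

Kanade-Lucas-Tomasi tracking is usable, but even its default 31-pixel window with three pyramid levels can make these leaps. Go about four times wider, however attractive a small, local window seems. In vision.PointTracker, specify a BlockSize of [129 129] and one pyramid level. Set MaxBidirectionalError to 8, as the 0.25 pixels suited to solid objects can eliminate most water trajectories. Seed minimum-eigenvalue features in the middle of each interval and follow them for 32 frames each way, which gives the duration that you need.

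The large window will average away fine motion, and the settings rest on qualitative experience. Please include a pilot clip at 31, 65 and 129 pixels, and commit to the largest unless overlays show equally few leaps with a smaller one.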